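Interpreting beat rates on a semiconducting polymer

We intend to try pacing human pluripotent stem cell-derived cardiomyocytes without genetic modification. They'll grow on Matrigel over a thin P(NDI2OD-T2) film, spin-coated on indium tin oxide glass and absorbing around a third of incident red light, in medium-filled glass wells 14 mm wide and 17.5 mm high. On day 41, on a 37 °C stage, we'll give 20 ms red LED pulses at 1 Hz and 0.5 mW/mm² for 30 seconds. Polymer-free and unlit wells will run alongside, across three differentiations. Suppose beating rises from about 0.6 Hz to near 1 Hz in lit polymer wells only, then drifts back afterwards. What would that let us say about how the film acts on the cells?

The obvious reading is that the film converts light into a stimulus that paces the cells, since neither light nor polymer works alone.

Warming could undo that, because the film absorbs light and warmer cardiomyocytes beat faster. Going from 0.6 to 1 Hz would take several degrees, however. With a 2% duty cycle and a third absorbed, the film takes up roughly 0.5 mW across the well, or 15 mJ in 30 seconds. That would warm a millilitre of medium by about 0.004 °C. Even at the film surface, each pulse adds only around a hundredth of a degree, far too little to drive either faster beating or thermal excitation.

So the reading holds: the film reversibly speeds beating by a light-dependent, non-thermal route, most plausibly through photogenerated charge at its interface with the medium. Rate alone cannot separate capacitive charging from photoelectrochemical reactions. If each beat also follows a pulse at a fixed delay in your recordings, you can describe the response as one-to-one pacing.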